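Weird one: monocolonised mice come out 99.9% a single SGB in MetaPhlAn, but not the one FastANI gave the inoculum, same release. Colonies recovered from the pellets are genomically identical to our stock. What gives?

Your mice are almost certainly fine, and the two tools are giving one organism different labels. FastANI compares your genome with whichever references you supplied, whereas MetaPhlAn detects marker genes chosen to distinguish each SGB. A strain near the boundary between close SGBs can be nearest to one representative while carrying the other's markers, even within the same release. A single dominant SGB and recovered colonies identical to the stock are just what successful monocolonisation should give.

The quickest confirmation is to run the stock's own reads through MetaPhlAn with the same database and settings as the pellets. If you only have an assembly, simulate 150 bp reads at about 20-fold coverage. If it returns the SGB seen in the mice, the question is settled and there's nothing to repeat.

To see why they differ, look at the full FastANI output for both SGBs, including the fraction aligned. I'd expect close neighbours, both near or above 95%. Check that the SGB MetaPhlAn reported was actually in your reference set and that you took the best hit. If the two are unrelated, suspect the table linking reference genomes to SGB identifiers, or a mislabelled assembly. PhyloPhlAn's SGB assignment offers a useful second opinion.

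Only if the stock profiles as the FastANI SGB would I chase a sample swap or a contaminant that doesn't grow on your plates. In that case, map the pellet reads to your assembly after removing mouse reads. Your strain should account for nearly all bacterial reads, with even coverage and almost no variants. If it doesn't, assemble the reads to see what is there and extract a fresh pellet. The remaining 0.1% is usually marker cross-mapping or background, unless it grows over time.

Record both labels with the database release, and use the MetaPhlAn one whenever you look for this strain in profiles. It's worth doing that for all your isolates, especially before combining them in a defined community.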